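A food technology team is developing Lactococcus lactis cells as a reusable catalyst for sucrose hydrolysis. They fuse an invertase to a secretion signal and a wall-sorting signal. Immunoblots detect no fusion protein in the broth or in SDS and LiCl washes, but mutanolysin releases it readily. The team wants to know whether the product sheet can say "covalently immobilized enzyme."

**1. What is the usual reading, and why does it fail?**

Wash resistance plus mutanolysin release is taken to prove covalent attachment. However, tightly bound or trapped proteins can behave identically without any sortase.

**2. What should the team do?**

They should fractionate a sorting-motif mutant alongside the original, loading equal cell equivalents. A shift into broth or washes supports motif-dependent anchoring. An unchanged pattern settles nothing.

**3. What can the sheet say now?**

It can say "tightly wall-associated." Demonstrating the bond directly requires chemical analysis, such as mass spectrometry of the linked peptide.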